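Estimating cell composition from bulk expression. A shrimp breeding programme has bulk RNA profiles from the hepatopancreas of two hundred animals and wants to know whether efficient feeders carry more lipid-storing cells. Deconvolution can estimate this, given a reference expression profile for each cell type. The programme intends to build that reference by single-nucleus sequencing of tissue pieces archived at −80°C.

The reference requires intact nuclei, so prepare them without detergent. Frozen hepatopancreas sheds its nuclei on thawing in buffer, and the customary Tween-20 can then make them unusable. Thaw each piece directly in ice-cold salt-Tris buffer, mince for one minute and pipette for another, with no lysis incubation. Clear debris through 40 µm and then 20 µm strainers before washing. Because this advice rests on qualitative observation, confirm on spare tissue that stained nuclei look smooth and whole. Increase disruption only if nuclei remain visibly trapped.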